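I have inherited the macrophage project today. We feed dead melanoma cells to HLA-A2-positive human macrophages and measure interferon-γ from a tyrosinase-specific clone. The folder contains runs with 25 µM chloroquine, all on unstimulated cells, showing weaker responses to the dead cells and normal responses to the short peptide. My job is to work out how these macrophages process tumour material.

Ordinarily I would trust the peptide control and call this endosomal, but plentiful peptide could hide a loss of HLA-A2. Chloroquine can cause that loss in dendritic cells, though the evidence is slim and macrophages may differ.

I will stain identically treated macrophages and calculate each donor's drug-to-vehicle ratio of background-subtracted HLA-A2 fluorescence. If it drops, I can only call the response drug-sensitive.

I also need epoxomicin and MG132 arms, likewise stained, with and without LPS given at feeding. TLR4 stimulation might introduce proteasome dependence, so each state gets its own conclusion.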